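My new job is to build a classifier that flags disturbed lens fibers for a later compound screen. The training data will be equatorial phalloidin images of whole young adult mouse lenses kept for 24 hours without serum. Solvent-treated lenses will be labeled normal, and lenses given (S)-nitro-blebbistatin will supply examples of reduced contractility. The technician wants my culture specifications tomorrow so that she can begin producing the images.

My normal class has to resemble a fresh lens, so I will request 1 ng/mL FGF2 throughout. Copying an explant differentiation recipe could teach the classifier that crowded tips with few protrusions are healthy, since that shift appears by 5–25 ng/mL. Using none would teach it distorted hexagons. I will specify 40 µM nitro-blebbistatin, because at 50 µM it might learn damage.

These doses are only loosely established. Before labeling anything, I will check controls against freshly fixed lenses for smooth hexagons near the fulcrum and lamellipodia behind them.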